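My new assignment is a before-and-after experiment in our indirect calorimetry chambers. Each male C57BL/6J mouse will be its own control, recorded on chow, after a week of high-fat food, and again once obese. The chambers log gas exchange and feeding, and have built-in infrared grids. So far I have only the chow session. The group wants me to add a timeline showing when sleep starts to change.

Could I just count gaps in the grid signal? That would be reasonable at the lean baseline. But pairing only cancels errors that stay constant, and this error may change as the mouse fattens. Gap scoring can wipe out the hour or two of daily sleep that obesity adds. I could get a flat timeline at 20, 30, 40 and 50 seconds and be wrong every time.

Raw counts won't date the change either. A week into the diet, sleep may already be near obese levels while the animals remain quite active.

So I need EEG/EMG at all three visits, preferably by telemetry, with weighing to confirm that the mice still gain normally. The grid data go into a separate locomotor activity panel, split by phase and two-hour bin.

The evidence for this failure is indirect for a within-mouse design, but I can check it. For each mouse, visit and phase, I'll subtract EEG sleep from grid-scored sleep. Any shift from baseline in that average is the error the shortcut would have put into my timeline.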